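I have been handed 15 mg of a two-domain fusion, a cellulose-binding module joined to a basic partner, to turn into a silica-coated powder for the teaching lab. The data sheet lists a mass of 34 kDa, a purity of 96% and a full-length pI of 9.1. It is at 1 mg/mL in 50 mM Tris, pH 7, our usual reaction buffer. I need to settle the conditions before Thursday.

Is there any reason to change buffers? Tris can leave almost nothing on the filter when a protein is acidic or near neutral overall, probably because it attracts anionic silica poorly. A basic partner would be no guarantee, and I would then start with glycine. But 9.1 describes this entire fusion, so it is just the kind of protein Tris suits.

I will keep the buffer and add prehydrolysed tetraethyl orthosilicate at 1:50 to my routine 1 mL pilot. After an hour I will spin, wash and assay the liquids, then scale up once capture is confirmed.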